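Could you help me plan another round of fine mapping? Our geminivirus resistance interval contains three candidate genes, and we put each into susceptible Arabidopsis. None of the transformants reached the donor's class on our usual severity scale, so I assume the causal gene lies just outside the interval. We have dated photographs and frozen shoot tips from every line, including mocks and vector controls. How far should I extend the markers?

Recheck those exclusions before ordering markers. The right gene, acting alone, may reduce viral DNA by an order of magnitude and suppress one symptom yet leave another intact. An overall severity class would record that as failure.

1. Have someone rescore coded photographs against matching mocks, rating chlorosis and curling individually from 1 (absent) to 5 (severe throughout). Keep the ratings apart.
2. Make vector controls the benchmark. Run a Mann–Whitney test per symptom and line, with multiplicity correction.
3. Assay the shoot tips by qPCR. Fold reduction equals control load divided by line load.
4. Revisit your mapping progeny. If resistant homozygotes were sicker than the donor, you should expect partial protection.

Retain any candidate whose independent lines show less virus and relief of at least one symptom, then repeat with that symptom specified beforehand. Such uneven protection has limited documentation, so your rescoring must show whether it applies. If all three remain negative, check splice isoforms and protein accumulation. Only then consider widening the interval.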